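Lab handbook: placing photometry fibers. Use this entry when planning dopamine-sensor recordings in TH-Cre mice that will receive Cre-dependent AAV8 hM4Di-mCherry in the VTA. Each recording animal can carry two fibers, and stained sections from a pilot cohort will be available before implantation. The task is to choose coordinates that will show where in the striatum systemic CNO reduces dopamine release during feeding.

1. Include several unfused mCherry mice alongside several receptor mice in the pilot. The fusion can stain chiefly ventral striatum while mCherry labels more broadly, despite similar midbrain patterns. CNO inhibits the cell bodies, so placing fibers by receptor staining alone could miss affected sites.

2. Match serotype, promoter, titer, injection and expression time. Otherwise, a wider map could simply reflect different delivery. Existing control brains will do if they meet these conditions.

3. Stain corresponding midbrain and striatal sections in a single batch, and image them with the same settings. Processing differences can make thin axons appear or vanish.

4. Confirm the injection site from the fusion stain. It remains the proper marker for cell bodies that express the receptor.

5. Count labeled VTA and nigral neurons, note their positions, and compare dorsal striatal signal against the counts. The fusion may be too scarce to see in some axons, but the mCherry vector might instead express more strongly or reach more lateral cells.

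6. Choose the working map. When populations and axons agree, use the fusion map. When populations differ, co-express a distinguishable cell-filling reporter with the receptor and trace that, because the extra axons might belong to neurons outside your manipulation. When populations match and mCherry extends further, use the mCherry map and regard all of it as potentially affected.

7. Schedule both vehicle and CNO sessions for every site. Calling a site spared requires a release measurement in the intact animal.

8. Put the first fiber in the clearly labeled accumbens. Put the second in territory that only the cell-filling label reveals, or, if the maps agree, in the region you most need to show is spared.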